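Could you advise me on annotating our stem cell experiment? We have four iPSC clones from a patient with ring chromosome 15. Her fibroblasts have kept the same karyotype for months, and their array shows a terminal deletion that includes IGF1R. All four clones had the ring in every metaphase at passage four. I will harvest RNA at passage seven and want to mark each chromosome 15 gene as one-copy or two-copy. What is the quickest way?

Split each passage-seven harvest and extract DNA from one half. That DNA should supply your labels. Rings can break and rejoin in iPSCs despite stable fibroblasts, and banding can show a ring in every cell while missing extensive losses.

Put all four samples on a copy-number array with SNP probes, since one clone cannot vouch for another. Compare each with the patient's profile, and calibrate noise and compression on regions of known dosage. Turn segment log2 ratios into copies with C = 2 × 2^L. For a simple loss, roughly 2 − C of the population is affected.

Call one or two copies only when the value fits within noise. Leave intermediate values continuous or drop them, and note gains separately. If IGF1R is back at two copies and all of chromosome 15 is homozygous, the normal homologue has duplicated and replaced the ring. Look for trisomy 12 or 17 too.

Recheck your spreads for marker chromosomes, but trust the matched array if they disagree. Wherever it confirms her original breakpoints, you can use them.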